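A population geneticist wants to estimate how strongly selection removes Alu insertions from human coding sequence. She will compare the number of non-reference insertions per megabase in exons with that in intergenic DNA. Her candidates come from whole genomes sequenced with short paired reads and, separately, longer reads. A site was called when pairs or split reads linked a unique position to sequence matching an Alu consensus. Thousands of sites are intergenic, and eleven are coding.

The estimate rests on eleven calls, so consider everything that can produce one. The caller sees unique sequence linked to something resembling Alu. A new insertion produces this signal, but so can two features already in the reference.

One is 7SL RNA, the ancestor of Alu. Its genes and pseudogenes still match the consensus, yet RepeatMasker classes them as srpRNA, outside any SINE/Alu mask. Even a few resulting errors could inflate the coding count and make selection look weak. Hence the first rule is to exclude all candidates within 200 bp of a 7SLRNA annotation.

The other is a reference Alu. A fragment of length L can join it to unique sequence up to roughly L away. Fragments in the tails of the length distribution look discordant, so false calls extend far beyond a small pad meant for breakpoint uncertainty. Hence measure L, starting with an upper percentile, and remove pair-only calls within L of any Alu-family annotation. A real insertion has two flanks, so also require two supporting fragments on each side of a pair call.

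L plays no part in a split alignment. Long, uniquely anchored split reads are therefore exempt from the wide mask, which conceals real insertions. If split reads are short, validate calls beside Alus first and retain a narrow mask if errors persist. Neither mechanism involves unrelated repeats, so leave those unmasked.

This argument does not establish optimal widths. Plot call density against distance to each annotation by evidence type, extend the pads until the excess ends, and count known insertions lost. Compute densities over the sequence left searchable.

Finally, estimate false discovery by PCR on random calls from each method, and test every surviving coding call separately. Take each method's sensitivity as the fraction of the other's validated calls it recovers. Combined sensitivity is 1 − (1 − s1)(1 − s2), which would be optimistic if the methods shared reads.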